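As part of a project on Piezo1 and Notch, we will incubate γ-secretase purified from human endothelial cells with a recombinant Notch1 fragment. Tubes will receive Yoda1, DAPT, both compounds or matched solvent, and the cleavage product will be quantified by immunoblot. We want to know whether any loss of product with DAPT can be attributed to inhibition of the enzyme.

The enzyme here is purified, so cleavage does not depend on calcium entering a cell. In intact human microvascular endothelial cells, DAPT given with Yoda1 weakens the calcium response, and a modest downstream loss calls for calcium measurements and a blocker that spares that signal. These tubes contain no such upstream step.

We will therefore compare background-subtracted product between DAPT and matched solvent, separately with and without Yoda1, across independent reactions. A reduction will be attributed to γ-secretase inhibition.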